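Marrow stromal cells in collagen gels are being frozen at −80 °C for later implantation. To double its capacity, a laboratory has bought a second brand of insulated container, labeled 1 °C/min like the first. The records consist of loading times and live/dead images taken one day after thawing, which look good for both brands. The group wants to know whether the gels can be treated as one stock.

Heat escapes through insulation of resistance R from contents of heat capacity C. Ignoring ice formation, cooling rate equals (sample temperature − freezer temperature)/(RC). Construction and load set RC, so identically labeled containers can differ roughly threefold in cooling time.

Therefore, log a medium-filled vial inside each loaded container over about four runs, expecting 30 minutes from −10 to −40 °C. The images report only membrane integrity, which injured cells can retain for days. Before pooling, compare death, total cells and secretion with unfrozen gels at 24 and 96 hours.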